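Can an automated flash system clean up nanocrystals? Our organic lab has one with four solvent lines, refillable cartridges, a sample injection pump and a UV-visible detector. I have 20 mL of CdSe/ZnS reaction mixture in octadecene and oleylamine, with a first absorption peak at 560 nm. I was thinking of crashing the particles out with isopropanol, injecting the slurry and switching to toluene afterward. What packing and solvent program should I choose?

It should be possible, but inject the untreated crude into a methanol stream. That choice matters more than refinements to the packing.

Methanol and octadecene form two liquid phases. Given hydrophobic beads, the oil wets their surfaces and keeps the dots in a film that you can wash. A slurry lacks this advantage, because precipitated particles do not attach by themselves. Ethanol gives poorer capture for that reason, and isopropanol probably does too.

You can see whether your mixture cooperates by shaking it with beads and each alcohol in separate vials. Under ultraviolet light, look for glowing bead surfaces, and reject conditions that give free flakes or droplets. Then set up the instrument.

1. Fill a cartridge with nonporous octadecyl-silanized glass beads of 70–110 μm. Ordinary porous flash silica is a different material.
2. Run a dye injection and integrate the trace. The volume at 99.5% of the total area is your wash unit, VE.
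3. Equilibrate in methanol.
4. With methanol flowing, inject 2 mL of crude for every 24 mL of cartridge. For that size, stay at or below 10 mL/min, and confine the fluorescence to the first three quarters of the packing.
5. Program 2 VE of methanol.
6. Follow it with just 0.5 VE of ethanol. This pulls oil and ligands out more strongly, so it must wait until the dots are captured and washed.
7. Step to hexane and pool the fluorescent fractions. Toluene ought to work, though it is less certain.

Dots in the waste during injection call for a wetting check and a smaller load. Dots appearing at step 6 call for less ethanol.

Expect about the cleanup of a single precipitation and spin. Transfer to your instrument needs verifying, so multiply the dilution-corrected absorbance at 560 nm by volume for both product and feed. The product value divided by the feed value is your recovery, which should be somewhere near 0.8.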